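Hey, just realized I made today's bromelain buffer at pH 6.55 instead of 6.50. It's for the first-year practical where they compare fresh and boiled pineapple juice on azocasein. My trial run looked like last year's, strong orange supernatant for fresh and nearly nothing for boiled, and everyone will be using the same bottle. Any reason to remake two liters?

No, keep it. A difference of 0.05 pH units is about the everyday uncertainty of a bench meter, and bromelain has a broad pH optimum, so any change in rate will be lost in the students' pipetting. Everyone is using the same bottle, and your trial has already shown the contrast they need to see.

Just write 6.55 on the label and run the practical as planned.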